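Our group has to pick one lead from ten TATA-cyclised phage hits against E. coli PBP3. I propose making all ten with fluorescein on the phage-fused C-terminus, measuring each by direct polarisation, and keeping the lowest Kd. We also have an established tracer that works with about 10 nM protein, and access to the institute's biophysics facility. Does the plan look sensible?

Direct polarisation measures the peptide together with its dye, and the dye's position can dominate the result. Fluorescein at the phage-fused C-terminus can cost two orders of magnitude or more in apparent affinity compared with the N-terminus. Whether that is common is unknown, as there is only one PBP3 peptide to go on, but it could put your best hit last.

1. Make all ten unlabelled.
2. Titrate each against PBP3 and your established tracer, checking that a known binder gives dose-dependent displacement.
3. Move to surface plasmon resonance (SPR) if values bunch at the tight end, because 10 nM protein cannot separate low nanomolar binders. Also use SPR for hits that fail to compete, since they could bind elsewhere.
4. Trust the SPR order when reference-subtracted curves fit well and independent repeats distinguish the candidates.

If the winner later needs a dye, compare versions labelled at each end. Choose your lead on its unlabelled affinity, and discard nothing on a fluorescent version's result alone.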